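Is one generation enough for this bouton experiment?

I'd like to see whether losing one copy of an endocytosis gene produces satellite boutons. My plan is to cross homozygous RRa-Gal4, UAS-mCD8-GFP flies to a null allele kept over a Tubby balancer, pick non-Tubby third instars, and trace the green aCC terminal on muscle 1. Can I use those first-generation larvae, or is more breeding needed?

Your target is aCC on muscle 1, and that settles it: the first generation is fine.

Extra breeding becomes relevant with this line when people want RP2 in third instars. A lone driver-GFP chromosome shows essentially just aCC, and RP2 comes up with a second copy. Reports vary between labs, so compare the two dosages in your own flies if you ever move to RP2. For aCC, one copy gives you the label you need, regardless of why RP2 is harder to see.

Cross the same driver stock to w1118 as your control, so both groups have a single driver and a single reporter. Raise them at the same temperature and density, and pick wandering larvae, taking non-Tubby animals from the mutant cross. Stain the fillets together for GFP and HRP, image muscle 1 in matching segments, and count satellite boutons on the green terminal with the genotypes hidden. Compare averages per animal.

Set up both crosses now and dissect their offspring directly.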